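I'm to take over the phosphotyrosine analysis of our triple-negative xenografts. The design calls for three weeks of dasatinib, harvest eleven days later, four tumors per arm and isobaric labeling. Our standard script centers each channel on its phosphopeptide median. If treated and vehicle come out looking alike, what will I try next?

With a delay between the last dose and sampling, I'd be tempted to say that the effect had worn off. But that applies single-dose thinking to tissue treated for weeks, which may stay altered long after the blood is clear. If many of my sites are still down, the script will scale them back up, and I'll mistake the flattened result for recovery.

For reasons not established, this much dasatinib can keep Src family kinases and their substrates underphosphorylated for one to three weeks. Day eleven is inside that window, so I should expect a decrease, though I'll have to estimate its size myself.

Before requesting new animals, then, I'll correct loading with channel medians from the immunoprecipitation supernatant, which means saving it. I'll recompute log2 ratios to each model's vehicle mean, and see whether Src family sites, annexin, delta-catenin and the ephrin receptors drop together.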